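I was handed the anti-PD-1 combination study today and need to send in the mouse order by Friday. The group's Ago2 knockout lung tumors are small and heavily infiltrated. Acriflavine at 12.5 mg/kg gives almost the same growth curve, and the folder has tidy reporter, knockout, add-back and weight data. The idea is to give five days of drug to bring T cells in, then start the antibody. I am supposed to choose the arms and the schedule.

I should hold the combination order and first find out whether acriflavine brings T cells in at all. The schedule depends on that, and nothing in the folder measures it. The deletion touches only cancer cells, whereas the drug will reach immune cells and marrow too. Add-back ties the growth effect to Ago2, and a mouse can lose leukocytes without losing weight.

What else does this compound do? It inhibits topoisomerases, so dividing immune cells could suffer. Under conditions like ours I should plan for about half the usual leukocytes, against roughly triple with deletion. It may also slow tumors without the T and B cells that the knockout needs. I could be starting the antibody just after depleting the cells it acts on.

So Friday's order will be for immunocompetent and Rag2-deficient mice. Each strain gets vehicle, drug, wild-type and knockout arms. For each pair I will work out R, the mean volume with the intervention divided by its control mean, then test intervention by host on log volumes. If R moves toward 1 without Rag2, adaptive immunity is required. If it stays just as low, it is dispensable, though innate immunity remains possible.

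I need extra animals for CD45+ and subset counts per milligram on day five, before sizes diverge much, and for a later harvest. If numbers drop, I will look at blood, spleen and dosed knockout tumors, where losses would mean action beyond cancer-cell Ago2. I still couldn't call that off-target toxicity, since host Ago2 might be responsible.

The combination goes ahead only if the drug matches the deletion in both lymphocyte dependence and direction of infiltration. Otherwise our mechanism stays a genetic claim and I vet a different inhibitor, which may behave better. The evidence behind my worry is narrow and other labs' experience is mixed, so I need our own counts.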